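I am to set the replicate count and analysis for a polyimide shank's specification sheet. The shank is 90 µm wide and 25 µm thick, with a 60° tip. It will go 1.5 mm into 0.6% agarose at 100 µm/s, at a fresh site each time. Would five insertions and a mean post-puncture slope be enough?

A mean presumes that my repeats scatter around one behaviour. Near a boundary between two ways of breaking, nominally identical trials can fall into separate groups, and their average describes neither.

At this thickness, 60° is such a boundary. Five runs could land mostly on one side by chance, giving a specification too low or too high, and later batches would look defective.

Straight cracks can leave force nearly flat, while conical cracks compress the gel and can give around 2 mN/mm, tens of times steeper or more. Results aren't consistent across labs, so I need to see whether our gel does this before fixing the count.

I'll start with a pilot, filming with DiI at 2 mg/mL in ethanol. For each trial I'll divide the slope after puncture by the slope before it. Ratios below about 0.3 suggest straight cracks, but higher ones could mean cones or friction, so I'll also log withdrawal force and let the images decide the mode. Runs that switch partway get flagged. Then I'll choose enough replicates to sample the rarer mode, and report each mode's frequency and slope separately.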